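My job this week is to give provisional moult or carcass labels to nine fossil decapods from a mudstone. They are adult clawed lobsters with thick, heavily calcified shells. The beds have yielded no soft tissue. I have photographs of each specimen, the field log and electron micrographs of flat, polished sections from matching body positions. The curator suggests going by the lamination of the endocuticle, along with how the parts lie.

Is there any reason to set lamination aside? It misleads in thin-shelled prawns, whose moults can remain as finely layered as their carcasses, possibly because they resorb little before shedding. My animals are heavily calcified lobsters, the kind on which the criterion was based. That objection does not apply, and I will proceed as the curator suggests.

In each section I will locate the endocuticle, make sure it is well enough preserved to read, and follow the laminae inward. Because inner cuticle is resorbed before moulting, loss of lamination there points towards a moult, while intact lamination points towards a carcass. Alongside that I will note whether the body is fully articulated or the carapace displaced, and check the field log for currents or slow burial that could have moved the parts.

Where cuticle and arrangement agree, I will write "probable moult" or "probable carcass" and list the evidence. The criterion rests on few specimens even in lobsters, so provisional labels suit it. Unreadable or conflicting cases will remain unassigned.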